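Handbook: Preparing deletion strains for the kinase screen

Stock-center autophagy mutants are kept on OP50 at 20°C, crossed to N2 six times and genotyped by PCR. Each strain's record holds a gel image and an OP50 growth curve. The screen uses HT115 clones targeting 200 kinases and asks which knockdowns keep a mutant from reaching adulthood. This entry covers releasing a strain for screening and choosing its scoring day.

1. Keep several homozygous lines. An unwanted mutation survives n selected meioses with probability (1 − r)^n, where r is the recombination fraction, so six leave 74% at 5 cM.
2. Include N2 and an independent null, because sibling lines can share the same hidden lesion.
3. Plate bleached eggs on OP50 and on unmixed empty-vector HT115. This step matters most. RB2355 carries a background copper-importer mutation that barely shows on OP50 but roughly doubles development time on HT115 alone. A lawn with just 1% OP50 can conceal it.
4. Record time to mid-L4 for three replicates of over 50 animals. Allow five days or more to catch slow growers.
5. Release only lines matching the independent null on HT115, since any extra delay could pass for a kinase interaction. If none match, screen with that null.
6. Set the scoring day last, using empty-vector growth, because that is each genotype's baseline.

One stock cannot tell us how common such mutations are. A delay shared by both alleles and rescued by the autophagy gene is real biology.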